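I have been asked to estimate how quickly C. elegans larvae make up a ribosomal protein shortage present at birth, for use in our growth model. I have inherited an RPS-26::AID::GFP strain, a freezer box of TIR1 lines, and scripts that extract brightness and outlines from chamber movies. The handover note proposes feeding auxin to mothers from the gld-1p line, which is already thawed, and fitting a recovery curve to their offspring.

I can only fit a recovery if there is a deficit to recover from, and the thawed line is unlikely to give me one. The *gld-1p* driver can leave hatchling RPS-26 untouched even at 1 mM auxin. I might then mistake overlapping curves for extremely fast recovery. Adding more auxin would probably just cost me time.

So my first job is to get *sun-1p::TIR1*, active in both germline and early embryo, homozygous with the tag. The basis for preferring it is narrow and the mechanism is unknown, so I will verify the deficit before fitting anything.

I will raise mothers auxin-free to L4 and transfer them to 250 µM IAA for 24 hours at 25°C. Untreated animals of that same strain will be my reference, since the tag itself makes worms slightly small. Their 1.5- to 2-fold embryos go into single chambers with excess food and no auxin, imaged at 10-minute intervals. I will plan three sessions totaling about 100 larvae per condition.

My concentration measure is c = background-subtracted fluorescence/body area. The deficit is D(t) = 1 − c_treated(t)/c_control(t), with time counted from hatching. I want D(0) between 0.10 and 0.15. If it is slightly off, I will titrate around 250 µM. If it stays at zero at high doses, I go back to the driver.

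For growth, I will convert straightened outlines to volumes assuming rotational symmetry, apply a three-point median filter, and regress ln V robustly on time over about 2.5-6 hours. Brighter individuals should tend to grow faster. Repeating the fit in later windows will show whether the growth gap closes as D shrinks.

Most of the recovery should happen within L1, so that is where I will estimate the time for D to halve. I will label it recovery from a deficit at hatching, since I cannot separate reduced loading from embryonic degradation.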